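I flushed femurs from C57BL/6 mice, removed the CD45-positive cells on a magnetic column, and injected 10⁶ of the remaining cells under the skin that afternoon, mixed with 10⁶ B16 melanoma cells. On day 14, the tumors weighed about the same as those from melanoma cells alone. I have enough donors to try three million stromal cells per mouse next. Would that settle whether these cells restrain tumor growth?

Lower the dose instead. Suppression by fresh marrow stroma can fade as you add more, being clear at one stromal cell per ten tumor cells, slight at equal numbers, and absent at two per tumor cell. Three million could therefore miss a real effect.

Keep 10⁶ melanoma cells and make 10⁵ stromal cells versus none your main comparison. Results are mixed across laboratories, so check the pattern yourself by including 10⁶ and 2 × 10⁶ stromal cells. Use about twelve mice per group and weigh the tumors at two weeks.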